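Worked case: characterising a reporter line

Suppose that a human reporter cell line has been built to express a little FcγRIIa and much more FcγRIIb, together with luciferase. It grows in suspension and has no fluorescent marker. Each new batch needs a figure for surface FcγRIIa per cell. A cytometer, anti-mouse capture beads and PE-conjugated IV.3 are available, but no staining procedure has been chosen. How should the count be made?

Reporter fluorescence leaking into the detector is the usual concern, but this line has no fluorescent marker.

The harder problem is that a scarce protein must be saturated in the presence of an abundant, similar one. Selectivity falls as a probe's concentration rises, and even slight occupancy of a large population can rival full occupancy of a small one.

In this line FcγRIIb is the large population. We should suspect an overcount of IIa, which could let a batch that had lost much of its IIa pass inspection. Using less antibody would leave real sites uncounted.

On blood cells, saturating IV.3 can bind FcγRIIb appreciably, and the remedy is to cover that receptor first. Put washed cells on ice in azide buffer with a validated Fc block, confirming that it leaves detection intact. Add unlabelled aglycosylated anti-IIb clone 2B6 at 10 µg/mL for about 15 minutes. Without washing, add saturating IV.3 for about 20 minutes, then wash cold. Stain the beads at the same IV.3 concentration.

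The cross-reaction is not reported consistently, and its size in this line is unknown. Compare blocked and unblocked aliquots alongside blood cells, where 2B6 should silence B cells without dimming monocytes. Titrate it upward on the line until the signal stops falling, then use that dose in every measurement tube of every batch.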